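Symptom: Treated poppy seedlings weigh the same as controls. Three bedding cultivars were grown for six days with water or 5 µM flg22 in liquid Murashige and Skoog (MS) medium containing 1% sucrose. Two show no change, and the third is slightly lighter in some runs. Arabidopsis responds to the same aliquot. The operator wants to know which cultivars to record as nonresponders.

Likely cause: Sucrose can obscure growth inhibition in poppy. Arabidopsis responds through it, so that control confirms only the peptide.

Remedy: Withhold the classifications and repeat without sucrose in the treatment liquid. Place two- to five-day-old seedlings in 24-well plates with 500 µL per well of MS plus vitamins, pH 5.7. Add water or 5 µM flg22 to at least eight seedlings each. Weigh after five to seven days at 23–25 °C under 16-hour days.

Confirmation: Evidence for this cause is limited, so include a parallel set with 1% sucrose, using equal MS strength and refreshing neither set. Repeat independently. For every cultivar, medium, and run, calculate 100 × (1 − mean treated weight / mean mock weight). Look for healthy controls and inhibition of around 25% without sugar. Record cultivar differences that disappear as medium-dependent.

If the symptom persists: Test the reactive oxygen burst, using luminol on leaf discs or Amplex Red on roots, before recording any nonresponder.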